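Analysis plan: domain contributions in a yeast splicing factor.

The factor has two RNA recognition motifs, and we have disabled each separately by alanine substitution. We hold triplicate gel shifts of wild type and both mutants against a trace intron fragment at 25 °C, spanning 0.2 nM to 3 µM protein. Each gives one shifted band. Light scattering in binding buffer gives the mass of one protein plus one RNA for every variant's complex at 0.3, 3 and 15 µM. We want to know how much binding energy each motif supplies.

We will fit ordinary binding curves and convert the Kd ratios to free energies.

That comparison can mislead when a protein's binding domains also associate with each other. Disabling one domain may then produce a larger complex despite weaker binding, so that the ratio compares a multimer with a monomer. A single band would not exclude this. Here, however, all three complexes have measured 1:1 masses, including at a concentration well above the top of the titration. Their stoichiometries match, and no further sizing is needed.

1. We will subtract local background from each band and calculate fraction bound as shifted signal divided by the sum of shifted and free signals.

2. We will fit each replicate to f = fmax × [P]/(Kd + [P]), where [P] is total protein. If the probe concentration is not at least tenfold below the Kd, we will use the quadratic binding equation to allow for protein depletion.

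3. We will inspect the residuals and confirm that each curve approaches a plateau. If a mutant binds too weakly to define its curve, we will report a lower limit for its Kd.

4. We will calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], with RT = 0.592 kcal/mol. A tenfold loss of affinity corresponds to about 1.4 kcal/mol.

5. We will average ln Kd across replicates for each protein. The uncertainty in ΔΔG will be RT times the square root of the sum of the squared standard errors for mutant and wild type.

The final table will list Kd, ΔΔG and measured stoichiometry. We will interpret each ΔΔG as the contribution of the contacts removed from that motif, for these purified proteins in this buffer.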